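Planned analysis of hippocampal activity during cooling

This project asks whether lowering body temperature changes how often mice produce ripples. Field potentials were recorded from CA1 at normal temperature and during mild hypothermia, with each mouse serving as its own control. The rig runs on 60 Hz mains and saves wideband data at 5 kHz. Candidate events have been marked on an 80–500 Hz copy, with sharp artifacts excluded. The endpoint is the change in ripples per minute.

Cooling tends to slow hippocampal oscillations, so the number of bursts lying just under the 80 Hz edge may differ between conditions. Such brief bursts spread enough energy into the passband to be marked, and artifact screening retains them. Raw detection counts could therefore mask a fall in ripples.

Frequency will be measured on the wideband data. After subtracting a fitted mains sinusoid, we will apply a Stockwell transform to a one-second segment around each candidate and read power when the filtered Hilbert envelope is highest. The peak search will span 60–500 Hz, and a clear trough must separate the peak from slower activity.

Events peaking below 80 Hz will be tabulated as gamma. Those from 80 to under 250 Hz will enter the paired ripple comparison, and faster events will be listed separately.

The gamma share is uncertain in this preparation, so we will report it by mouse and temperature. If peaks crowd against 60 Hz, we will extend the search downward where residual hum permits and verify frequencies from raw cycle intervals.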